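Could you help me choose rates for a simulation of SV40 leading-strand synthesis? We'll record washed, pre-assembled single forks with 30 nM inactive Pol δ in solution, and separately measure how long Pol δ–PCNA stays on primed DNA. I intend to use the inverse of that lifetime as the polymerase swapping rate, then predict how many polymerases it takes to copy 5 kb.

That rate would overcount polymerases. Pol δ–PCNA lasts seconds alone but minutes, including pauses, with T-antigen. Inactive Pol δ at your concentration takes over only after the resident departs, and uninterrupted runs actually measure longer in its presence.

Record two more sets of washed forks, one with 30 nM active enzyme and one without free polymerase. Follow all three over time, keeping continuous runs separate from total synthesis across pauses. Model departure followed by replacement, and base the length copied per polymerase on total synthesis at the competitor-free forks.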